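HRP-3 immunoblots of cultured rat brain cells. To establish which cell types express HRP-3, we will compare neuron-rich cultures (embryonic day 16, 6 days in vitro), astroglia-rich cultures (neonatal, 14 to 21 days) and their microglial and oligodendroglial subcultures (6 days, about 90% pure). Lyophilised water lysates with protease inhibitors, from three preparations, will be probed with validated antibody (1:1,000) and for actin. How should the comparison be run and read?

Actin-normalised immunoblotting is best suited to comparing samples of one cell type, where actin content and extraction efficiency stay constant. Neither is assured across neurons and glia. Actin's share of total protein could plausibly differ by roughly twofold, enough to reorder similar signals but not to create a strong-versus-faint contrast. Water also extracts chromatin-associated proteins such as HRP-3 incompletely, but this matters only if the pellet is discarded. Dissolving the whole lyophilised lysate in SDS buffer avoids that loss.

The comparison also assumes that each band comes from the named cell type, so surviving neurons deserve consideration. However, neonatal neurons survive poorly through dissociation and two to three weeks in glial culture, and subculturing depletes them further. A glial band one fifth as strong as the neuronal band would require neurons to supply roughly a fifth of the protein, which is implausible. The impurity in the subcultures will be mainly other glia, which could explain a trace band but not one rivalling the strongest glial culture.

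The comparison can therefore proceed as planned. Load equal protein from whole lysates, run all four culture types together for each preparation, and quantify unsaturated bands against a total-protein stain, keeping actin as a supporting check. A clear band of the expected size indicates expression by that culture's predominant cell type, including in the glial cultures. Bands at roughly a tenth of the strongest glial signal or less need immunostaining with cell markers before assignment. The resulting ranking describes these cultures at these ages, and need not match adult brain.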